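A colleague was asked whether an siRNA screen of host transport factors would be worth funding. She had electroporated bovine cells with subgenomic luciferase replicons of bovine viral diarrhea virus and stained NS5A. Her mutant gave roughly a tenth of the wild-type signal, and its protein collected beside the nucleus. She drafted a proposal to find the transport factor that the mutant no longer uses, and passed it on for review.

Most people would first express the polyprotein from a plasmid and approve the screen if clustering persisted. That is useful support, but either outcome needs checking in replicating cells. In hepatitis C, certain NS5A mutants cluster only under plasmid expression, while accounts conflict over whether one that clusters in replicons does so from plasmids.

The screen assumes a specific positioning defect, and her images cannot separate that from a general consequence of poor replication. She should add two similarly impaired replicons mutated in a functionally separate region. At the imaging time, she should confirm matching protein levels and matching replication, calculated as luciferase over its four-hour value, relative to wild type. She should then stain them alongside her mutant, wild type and a polymerase-dead control, and compare punctum-to-nucleus distances per cell.

Normal-looking controls would support the screen, without proving that clustering causes the replication defect. Clustered controls would leave its premise unproven. Findings differ among laboratories and may not transfer to this virus, so she should repeat the comparison before ordering the library.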